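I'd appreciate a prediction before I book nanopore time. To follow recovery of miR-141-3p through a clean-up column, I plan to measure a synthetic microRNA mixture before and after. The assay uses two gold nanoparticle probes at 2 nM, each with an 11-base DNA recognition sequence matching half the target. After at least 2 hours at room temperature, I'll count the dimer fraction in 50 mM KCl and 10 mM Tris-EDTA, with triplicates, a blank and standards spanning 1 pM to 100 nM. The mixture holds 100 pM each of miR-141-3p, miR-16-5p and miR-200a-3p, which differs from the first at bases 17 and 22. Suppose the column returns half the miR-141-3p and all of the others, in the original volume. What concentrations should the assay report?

A dimer forms only when one RNA holds both probes at once. With each probe at 2 nM and the target at 100 pM or less, the probes are in ample excess, so the dimer fraction above blank should track the target, and your standards will account for incomplete binding.

miR-16-5p is unrelated and should contribute nothing. miR-200a-3p needs more thought, because it matches the probe for bases 1 to 11 perfectly. If it bridged as well as the target, you would read 200 pM before and 150 pM after, an apparent recovery of 75%.

However, both differences fall within the second probe's site. Base 22 is terminal and matters less, but base 17 sits in the very middle of that 11-base duplex, placing a C opposite a T and leaving matched stretches of only five and four bases. As a rough estimate, the two mismatches together cost 4 to 6 kcal/mol, weakening binding about a thousandfold or more. At room temperature in 50 mM KCl, even the perfect duplex has an affinity only roughly in the nanomolar range, so the mismatched one should be micromolar or weaker. With 2 nM probe, very little of it will form. miR-200a-3p is also present at no more than twice the target concentration, far short of the excess needed to make up that difference.

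It will still bind the first probe, but 100 pM can occupy at most about 5% of those particles, and the amount is the same before and after the column. That should barely affect the ratio.

The assay should therefore report **about 100 pM before the column and about 50 pM after it, a recovery of about 50%**, within the scatter of your triplicates.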